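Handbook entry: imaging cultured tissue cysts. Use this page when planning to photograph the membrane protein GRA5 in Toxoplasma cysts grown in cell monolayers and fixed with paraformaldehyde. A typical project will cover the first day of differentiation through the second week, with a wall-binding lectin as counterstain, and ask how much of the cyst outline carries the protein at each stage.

Restrict detergent to one short exposure when scoring peripheral GRA5.

1. After fixing and quenching, apply 0.01% saponin for 10 minutes.
2. Keep subsequent solutions detergent-free, because continued exposure strips the signal from mature outlines and imitates relocalization. Is the protein itself washed away? Most likely it is.
3. Prepare companions, since pulsing leaves walls lectin-negative through day 3 and might overlook interior protein. Keep these in 0.2% Triton for day 1 cysts, or 0.01% saponin for older ones.
4. Report peripheral GRA5 from the briefly treated coverslips.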